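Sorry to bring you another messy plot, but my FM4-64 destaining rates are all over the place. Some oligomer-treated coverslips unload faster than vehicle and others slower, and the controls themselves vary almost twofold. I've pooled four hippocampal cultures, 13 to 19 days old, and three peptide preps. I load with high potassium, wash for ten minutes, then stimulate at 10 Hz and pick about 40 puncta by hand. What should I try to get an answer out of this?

My best bet is that culture variation is swamping any effect, since synapses mature considerably between 13 and 19 days. Before collecting more, divide each treated coverslip's rate by its same-day vehicle mean, then work through these causes.

1. If raw control rates track culture or age, use a two-day age window and interleave treatments.
2. If same-day controls disagree, suspect measurement or stimulation. Align the images, subtract background, correct for bleaching and select a few hundred puncta automatically. Fit rates after subtracting the residual left by exhaustive stimulation. Keep temperature, bath depth and electrode position fixed, with current comfortably above threshold.
3. If the effect's direction follows peptide prep, standardize aggregation from one lot and check each batch on a gel. Testing two preps on one culture separates prep from culture. Oligomer yield may matter, since low doses can raise release and higher ones lower it. That doesn't hold everywhere, so check with a dilution series of one prep.
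4. If starting brightness varies widely, activity may be unloading dye during the wash. Wash in low calcium, and include 10 µM CNQX and 50 µM APV throughout.

For the next round, I'd run three coverslips per condition in each of four cultures, loading with 600 pulses and unloading with 1,200 at 10 Hz. Analyze blind, with culture as the replicate.

Should controls tighten and the effect still straddle zero, report that with its confidence interval. If they stay noisy, switch to a pHluorin reporter, which lets you compare the same boutons before and after acute treatment.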